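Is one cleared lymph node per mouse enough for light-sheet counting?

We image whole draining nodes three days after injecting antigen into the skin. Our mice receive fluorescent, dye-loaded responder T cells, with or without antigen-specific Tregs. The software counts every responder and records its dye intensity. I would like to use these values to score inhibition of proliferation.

Best answer: Even perfect imaging misses cells that have exited. Tregs seem to slow that exit, so a suppressed node may briefly hold more responders, and dimmer ones. Evidence for this is indirect and limited to one infection model, so check your own system.

Image separate cohorts on days 3, 4 and 5, and obtain absolute counts and dye profiles from the same animals' spleens and injected skin by cytometry. Score inhibition when the sites together show fewer, less divided responders without increased death. A gain in the node with losses elsewhere suggests retention.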